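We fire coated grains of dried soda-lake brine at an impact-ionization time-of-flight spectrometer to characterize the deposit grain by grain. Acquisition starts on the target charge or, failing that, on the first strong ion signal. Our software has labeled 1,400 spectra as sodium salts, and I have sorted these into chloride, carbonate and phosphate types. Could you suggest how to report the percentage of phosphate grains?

You will probably need to count only charge-triggered shots. When Na⁺ starts an acquisition, its own peak goes unrecorded. Chlorides and carbonates can still earn the sodium-salt label through their clusters, but phosphates may be rejected, so dividing by 1,400 would understate them.

1. Tabulate grain type against trigger source, using the log or the presence of the earliest peaks.
2. Find f, the charge-triggered share of the 1,400. If all k phosphate shots are charge-triggered, the probability of that happening by chance is f^k. If only most are, use the binomial tail.
3. If chance is a poor explanation, report p = k/N, counting both phosphates (k) and all sodium salts (N) among charge-triggered shots alone. Attach an exact binomial interval, and give the unrestricted percentage as a low estimate.

This loss is plausible but has not been directly demonstrated, so crop complete spectra just after Na⁺ and see which keep their label. If all types survive equally well, you can use every shot. The restriction will overcorrect if phosphate grains trip the charge trigger more readily.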